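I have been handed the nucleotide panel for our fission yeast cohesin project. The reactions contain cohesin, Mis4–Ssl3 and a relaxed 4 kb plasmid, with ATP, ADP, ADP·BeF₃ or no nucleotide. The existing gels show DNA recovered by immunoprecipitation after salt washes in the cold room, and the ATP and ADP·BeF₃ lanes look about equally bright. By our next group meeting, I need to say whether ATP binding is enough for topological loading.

The natural first move is to linearize the plasmid, watch it leave, and declare hydrolysis unnecessary. But I would see that release either way. With the analog, cohesin and Mis4 stall with DNA enclosed between the loader and Smc3, and this intermediate keeps hold of circles in cold salt.

I need to ask what survives warm salt. After cold capture, one 750 mM NaCl wash and three 500 mM washes, I will split every sample evenly. One portion gets 60 minutes at 32°C in 500 mM NaCl, while its partner waits on ice in the same buffer. None of these buffers will contain nucleotide. I will keep the supernatants, repeat the cold wash, rinse at about 100 mM NaCl and elute.

Doubling the warmed portion's DNA and dividing by input gives completed loading, which I will compare with the no-nucleotide value. I expect ATP to hold and the analog to fade. I will also check cohesin retention, the integrity of released DNA and release of survivors by cutting. A time course will tell me whether an hour suits our preparation.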